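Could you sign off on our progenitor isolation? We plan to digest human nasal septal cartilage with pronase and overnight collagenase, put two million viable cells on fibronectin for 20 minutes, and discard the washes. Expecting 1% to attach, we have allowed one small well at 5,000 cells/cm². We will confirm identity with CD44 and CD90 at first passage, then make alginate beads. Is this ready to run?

Your estimate treats the number of cells you want as the number you will catch. Whenever a separation relies on a property that ordinary cells share, they come along too, and can swamp a rare target. A confirmation test that they also pass will hide the problem.

Fibronectin binding is such a property, and cultured septal cells can become mostly positive for both your markers without any selection. You could badly overcrowd that well and then call its contents progenitors.

About half of a fresh septal digest can attach in 20 minutes. Plan on 55%, or 1.1 million cells, with room for 1.4 million. That means 220–280 cm², so have four T75 flasks ready. Other labs' results are mixed, so measure your own yield by subtracting the cells in the supernatant and washes from the input, and cross-check under the microscope.

Keep those unattached cells, along with an unsorted aliquot. Once cultured, the attached fraction can resemble both in markers and growth, and it has shown no matrix advantage over unsorted cells. Findings conflict on collagen expression and on whether unattached cells are multipotent. Compare all three at the same passage across several donors, measuring matrix in your beads, collagens I and II, and differentiation towards bone, fat and cartilage.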